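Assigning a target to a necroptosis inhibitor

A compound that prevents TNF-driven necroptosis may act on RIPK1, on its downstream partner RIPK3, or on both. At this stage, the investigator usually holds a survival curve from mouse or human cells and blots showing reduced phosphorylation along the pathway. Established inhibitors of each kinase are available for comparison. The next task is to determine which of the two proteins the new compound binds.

The customary choice, a cellular thermal shift assay with one reference inhibitor per kinase, lacks a working RIPK3 control. GSK′872 binds purified RIPK3, yet the endogenous mouse and human proteins melt as they do with vehicle. A dual inhibitor can therefore appear selective for RIPK1. The cause is unknown, and few cell types have been examined.

Assign RIPK3 binding from the outset with recombinant kinase domain of the relevant species. Heat 6–12 µg in 25 µl with SYPRO Orange from 25 to 80 °C at 1 °C per minute. Compare vehicle, 30 µM GSK′872, and threefold compound dilutions from 30 µM. Obtain melting temperatures from Boltzmann fits to traces truncated after their peaks, then confirm with an ADP-detection kinase assay. A compound that neither stabilizes nor inhibits, where GSK′872 does both, probably does not target the domain.

The cellular assay remains useful for RIPK1, controlled by Nec-1s in mouse or GSK′481 in human cells. For RIPK3, a cellular negative is uninformative unless another ligand reproducibly shifts the protein there.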